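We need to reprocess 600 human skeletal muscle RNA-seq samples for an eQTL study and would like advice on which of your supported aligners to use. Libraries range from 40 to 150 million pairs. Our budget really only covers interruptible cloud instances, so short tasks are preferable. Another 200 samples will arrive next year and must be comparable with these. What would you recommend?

I'd use STAR, assuming it's available on your platform, with one sample per task. It is well established for eQTL work, including GTEx, and its WASP tagging lets you remove reads whose mapping depends on the allele they carry.

1. Freeze the GRCh38 primary assembly, one GENCODE release, the index and your software containers, so next year's samples get identical treatment.
2. Start with 16 cores and 64 GB per task, with automatic retries. Allow roughly half an hour to two hours, and pilot ten samples spanning your depths to measure cost.
3. Use annotated junctions in single-pass mode, which is sufficient for gene expression. Avoid pooling discovered junctions across the cohort, because adding samples would then change the reference.
4. If interruptions are costly, split libraries into chunks of 20 to 30 million pairs and merge before counting. Keep two-pass mode and --outFilterType BySJout off, since both depend on the other reads in the run, and confirm that one sample gives matching counts whole and split.
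5. Supply each donor's variants with --varVCFfile and set --waspOutputMode SAMtag, particularly for allele-specific or splicing analyses. Check RNA against genotypes too, as swaps are common at this scale.
6. Count with featureCounts or RNA-SeQC and keep the raw counts. When the new samples arrive, normalise all 800 together and recompute hidden expression factors, including batch and ancestry in the model.

If novel splicing matters, use per-sample two-pass STAR on whole libraries and accept longer tasks. If memory drives your cost, HISAT2 runs in about 8 to 16 GB, but by default each chunk learns its own junctions, which can make some multimapped reads look unique. Giving it known splice sites and --no-temp-splicesite should prevent that. Confirm on one sample, whole and split, by comparing unique reads and secondary alignments, since overall alignment rate hides the shift. Salmon is cheapest if you need only expression estimates and can do without genomic alignments.

If possible, include about ten of the original RNA samples in next year's library preparation, so you can measure the batch effect directly.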